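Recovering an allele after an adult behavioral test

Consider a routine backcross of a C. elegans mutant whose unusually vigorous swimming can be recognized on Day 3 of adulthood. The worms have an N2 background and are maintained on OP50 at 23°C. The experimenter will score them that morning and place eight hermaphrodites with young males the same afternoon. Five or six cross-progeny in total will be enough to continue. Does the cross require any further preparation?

Two things govern how to breed from an older hermaphrodite: her age at mating and the number of offspring required. Her own sperm supply dwindles through early adulthood, and a screen that selects on Day 4 may need more progeny than males alone will secure. In that setting it is worth testing an earlier, transient exposure to FUdR, which increases the yield of Day 4 matings despite the drug's usual role in preventing hatching.

The present cross takes place on Day 3, when ordinary mating does produce progeny. It also asks for less than one offspring per mother on average. There is therefore no shortage for a drug treatment to remedy, and adding one would only mean more plates and transfers.

The conventional procedure applies. Place the eight hermaphrodites on small OP50 lawns with an excess of Day 1 males, preferably carrying a fluorescent marker so that cross-progeny can be told from self-progeny. Pick five or six marked L4 hermaphrodites when they appear, and continue the backcross as planned.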